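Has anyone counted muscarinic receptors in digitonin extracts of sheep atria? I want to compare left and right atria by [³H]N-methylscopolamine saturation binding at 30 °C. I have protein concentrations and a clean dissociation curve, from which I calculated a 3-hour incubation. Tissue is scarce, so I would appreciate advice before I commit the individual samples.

Spend some pooled extract from each side on a 21-hour time course before fixing the incubation. Use concentrations well under, close to, and well over Kd. Take several specific-binding readings within the first hour, and more at 3, 6, 9, 15, and 21 hours.

The reason is that solubilized M2, the main atrial subtype, can equilibrate far more slowly than its dissociation implies. In digitonin extracts from Sf9 cells at your temperature, binding crests near 20 minutes and then subsides, remaining level from 9 to 21 hours. Sites appear to be drifting to weaker binding, so that material needs about 15 hours. Stopping at 3 can exaggerate affinity or receptor number.

Do not assume sheep tissue behaves identically. If your traces fall and then flatten above zero, work within the flat region shared by all concentrations. If they keep falling, suspect inactivation, which can cost atrial extracts roughly a fifth of their binding over 30 hours. A fragile subpopulation could also leave a plateau, so try adding saturating radioligand late. Recovery of the lost binding supports redistribution.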